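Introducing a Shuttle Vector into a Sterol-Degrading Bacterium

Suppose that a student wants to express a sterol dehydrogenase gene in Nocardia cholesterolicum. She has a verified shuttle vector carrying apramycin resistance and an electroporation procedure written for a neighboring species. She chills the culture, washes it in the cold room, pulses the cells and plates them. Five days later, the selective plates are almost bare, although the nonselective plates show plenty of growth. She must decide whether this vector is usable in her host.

A quick verdict would blame the vector for what may be a fault in cell preparation. This organism can aggregate heavily during ice-cold washing, whatever its relatives tolerate. Aggregates probably keep DNA from reaching many cells and make their exposure to the field uneven. The student should therefore wash at room temperature and reserve ice for the finished suspension.

She begins by adding 1 mL of overnight culture to 100 mL of brain heart infusion with 1% glycine and 0.25% Tween 80. The flask is shaken at 30 °C and 200 rpm to an OD600 near 1.2. Without prior icing, the cells are collected at 2,400 × g for 10 minutes at 15 °C.

The washes need the most attention. Three in deionized water are followed by one in 10% glycerol, all at room temperature, with the same spin speed and duration. A volume of 50 mL is reasonable, though not established. Each resuspension is examined for persistent clumps.

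The pellet is taken up in 0.75 mL of 10% glycerol, iced and used immediately. A 40 µL portion receives 5–6 µg of plasmid and is pulsed in a 1 mm cuvette at 1.25 kV, 25 µF and 100 Ω. After two hours at 30 °C in 400 µL of brain heart infusion, the cells are plated on 50 µg/mL apramycin for three to five days. Modest yields are normal. A no-DNA control must stay blank, and transformants are confirmed by PCR, with negative colonies retested before disposal.

These settings are workable rather than optimized. The temperature advice rests on a single strain, and its mechanism is unproven. It can be checked by dividing independent cultures between cold and room-temperature washes, equalizing density and final chilling, and comparing both microscopic clumping and colonies per microgram, corrected for the fraction plated.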